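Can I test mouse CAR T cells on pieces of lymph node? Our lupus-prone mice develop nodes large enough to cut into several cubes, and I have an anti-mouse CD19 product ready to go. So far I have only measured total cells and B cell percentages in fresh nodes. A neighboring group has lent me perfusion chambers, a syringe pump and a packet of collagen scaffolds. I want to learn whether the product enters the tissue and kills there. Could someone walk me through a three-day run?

Accepted answer: Give the scaffolds back and embed the tissue in 0.5% agarose. That matters more than anything else here, since lymphoid tissue held in collagen sponges leaks immune cells into the medium and loses viability.

1. Prepare four 3 mm cubes per chamber. Analyze extra pieces from that mouse immediately for cell number, viability and subsets.
2. Cover the four cubes with 300 µL of 0.5% agarose at 40 °C and let it harden.
3. Seat the gel between the two adaptors and fill with 10 mL of medium.
4. Program the pump to push and pull 3 mL at 1 mL/min, resting five seconds between strokes. Don't substitute a static dish, where tissue tends to do worse.
5. At 24 hours, add CFSE-labeled CAR T cells to the medium. For a 1:1 ratio, multiply total tissue cells by the B cell fraction. If you had 12 million cells and 10% were B cells, you would add 1.2 million. Give a matched chamber as many untransduced cells.
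6. Harvest 48 hours later. Dissociate two cubes for flow cytometry with Annexin V, DAPI and lineage markers, and section the other two.
7. Count the cells in the medium too. Retention is tissue cells divided by the sum of tissue and medium cells. Express viability and subsets relative to that mouse's fresh values.
8. Score killing as the fall in live B cells relative to the untransduced chamber. Score entry separately in sections, because cytometry includes cells clinging to the outside.

Don't free the cubes before dosing. You might expect such a fine mesh to block T cells, but they reach embedded tissue in low numbers and still deplete B cells.

The recipe has been worked out only for human tissue, in a single lab. Run a sponge chamber alongside at first to see how much you gain in mouse.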